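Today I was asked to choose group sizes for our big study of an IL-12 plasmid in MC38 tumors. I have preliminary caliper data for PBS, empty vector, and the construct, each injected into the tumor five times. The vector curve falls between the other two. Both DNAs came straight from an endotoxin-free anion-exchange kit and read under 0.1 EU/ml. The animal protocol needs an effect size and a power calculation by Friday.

That middle curve comes from DNA that has only been column-purified. Such preps may carry an immunostimulant invisible to the endotoxin assay, so I can't treat the delay as a fixed CpG background. Using the gap against PBS could inflate my effect size. The gap against vector could be compressed, or boosted if the contaminant helps IL-12 as an adjuvant.

I'll request Triton X-114 extraction of both plasmids first. The DNA goes to 0.8 mg/ml in TE with 0.3 M sodium acetate, pH 5.2. Each of three rounds means mixing in 0.03 volumes of equilibrated detergent, icing for 15 minutes, warming at 37°C for ten, and keeping the upper phase after a two-minute, room-temperature spin at 400 × g. Isopropanol precipitation and an ethanol wash follow.

I expect most of the vector effect to go, but the evidence is too slight to assume so. Friday's protocol will propose a growth pilot with PBS, one vector batch before and after extraction, and extracted construct, matched for dose and supercoiling. I'll power the study on the difference between the extracted plasmids.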